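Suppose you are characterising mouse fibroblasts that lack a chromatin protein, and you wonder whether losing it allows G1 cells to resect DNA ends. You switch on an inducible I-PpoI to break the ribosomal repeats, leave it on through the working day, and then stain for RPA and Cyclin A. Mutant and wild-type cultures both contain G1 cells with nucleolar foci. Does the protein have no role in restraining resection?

You cannot tell yet, because even your wild type may have outlasted the restriction you hoped to examine. In human cells given I-PpoI mRNA, resection stays largely within S/G2 for two hours and reaches G1 at about four. Possibly the enzyme cuts each repaired site again until G1 cells resect too, although that idea awaits a direct test.

Those timings come from two human lines, so find your own window. Start with samples at 0, 1, 2, 4 and 6 hours after induction. Pick the earliest at which γH2AX shows clear, comparable damage in both phases and wild-type S/G2 cells have RPA above background. That is where you compare genotypes.

Count foci in and around nucleoli, let an inactive enzyme set your cutoff, and express positive damaged cells as a fraction of all damaged cells for each phase, genotype and time. Make sure MRE11 inhibition lowers the signal and that phosphorylated RPA2 accompanies it.

Now, if mutant G1 cells respond while wild-type G1 cells remain negative, you have evidence of lost restraint. What both do after a day of cutting is a separate question.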